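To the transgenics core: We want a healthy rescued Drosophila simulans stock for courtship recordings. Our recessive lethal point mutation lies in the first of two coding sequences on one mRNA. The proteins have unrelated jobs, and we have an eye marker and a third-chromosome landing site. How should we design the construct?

Your two proteins depend on one molecule, and a fault in something shared can remove more than the intended function. A yeast integrase frameshift, used to stop integration, also lowers recombination and thus makes a misleadingly low baseline.

If your second protein is reduced, reference males might court poorly and mask impairment elsewhere. That is only a suspicion for your allele, but melanogaster's moi^1 roughly halves its transcript partner, dTgs1, leaving single-gene rescues viable yet impaired.

Send us both coding sequences intact, in their natural arrangement, preferably under a promoter known to rescue. Measure the second protein by replicated blots in controls, mutants and rescues before the lethal stage, then compare courtship with matched wild type.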